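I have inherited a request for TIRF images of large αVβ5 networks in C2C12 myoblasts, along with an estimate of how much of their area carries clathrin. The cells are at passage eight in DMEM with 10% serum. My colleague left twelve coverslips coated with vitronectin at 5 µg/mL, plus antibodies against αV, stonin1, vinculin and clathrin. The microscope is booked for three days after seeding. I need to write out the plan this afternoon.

Three days on vitronectin is what catches my eye. I would expect focal adhesions and perhaps early reticular patches, with large networks still about a week away. Fibrillar collagen I should meet the booking, even though it is not a classical ligand for αVβ5.

For 1 mL, I need 800 µL of collagen stock (3–4 mg/mL), 100 µL of 10× DMEM and 100 µL of 10× reconstitution buffer, mixed on ice to reach 26 mM bicarbonate, 20 mM HEPES and pH 7.4. I will clear it (9,000 g, 3 minutes, 4 °C), coat cold coverslips very thinly, wait 5 minutes on ice, and set it for 30 minutes at 37 °C under 5% CO₂. Cells go onto the wet surface and are fixed 48–72 hours later.

My masks will come from αV plus stonin1, excluding vinculin. Coverage is clathrin-positive area inside the mask divided by mask area, and I expect it to be well under half.

Since the speed difference is unquantified, my colleague's coverslips can serve as a daily comparison.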